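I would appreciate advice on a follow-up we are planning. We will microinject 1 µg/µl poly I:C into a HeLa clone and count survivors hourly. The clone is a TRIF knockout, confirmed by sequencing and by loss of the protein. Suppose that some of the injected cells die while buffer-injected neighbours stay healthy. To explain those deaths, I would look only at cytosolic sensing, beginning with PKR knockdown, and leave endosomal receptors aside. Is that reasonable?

Yes. Restricting yourself to cytosolic sensing goes wrong in ordinary HeLa cells, where PKR turns a mostly harmless TRIF signal into a lethal one and both are needed for full, fast killing. Your clone has no TRIF, and TLR3 cannot signal without it. Wherever the RNA ends up, TLR3 cannot account for the deaths that remain.

Treat the clone with PKR siRNA or control siRNA, confirm depletion by blotting, then inject and compare the hourly counts. Go ahead with PKR as your lead candidate and leave TLR3 out.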